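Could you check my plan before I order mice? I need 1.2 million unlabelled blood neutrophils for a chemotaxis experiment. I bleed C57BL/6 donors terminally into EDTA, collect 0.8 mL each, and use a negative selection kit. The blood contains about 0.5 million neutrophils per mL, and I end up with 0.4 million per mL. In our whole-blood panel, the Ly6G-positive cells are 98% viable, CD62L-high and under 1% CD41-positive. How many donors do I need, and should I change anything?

Keep your protocol and plan on four donors per experiment.

The loss worth checking for in mouse blood comes from platelets bound to neutrophils. These aggregates lower recovery, probably because the kit discards them, and when they are common it can help to deplete the donors' platelets before bleeding. However, fewer than 1% of your neutrophils carry the platelet marker CD41. You measured that in whole blood, before selection could remove any aggregates, so depletion would add an injection and a bleeding risk with almost nothing to rescue.

1. Keep the same anticoagulant, kit and handling. Your recovery is 0.4 divided by 0.5, or 80%.
2. Divide the cells required by the product of yield and bleed volume. This gives 1.2 million / (0.4 million per mL × 0.8 mL) = 3.75, which rounds up to four mice.
3. Allow a fifth if your bleeds sometimes fall short, since four leave little margin.
4. Check the count, purity and viability of each preparation, and run the chemotaxis assay as usual.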